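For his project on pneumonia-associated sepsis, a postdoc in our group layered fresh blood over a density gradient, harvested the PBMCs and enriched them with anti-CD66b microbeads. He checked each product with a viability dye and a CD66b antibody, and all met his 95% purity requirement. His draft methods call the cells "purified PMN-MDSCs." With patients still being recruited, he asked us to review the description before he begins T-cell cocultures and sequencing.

**Review**

The description goes beyond what he measured. In sepsis, these beads can retain both CD66b-high CD14⁻CD15⁺ cells, which resemble granulocytic myeloid-derived suppressor cells (PMN-MDSCs), and CD66b-low CD14⁺CD15⁻ cells, which resemble monocytic MDSCs when HLA-DR is low. His purity check counts either as a success. The essential correction is to stain every preparation for CD14.

1. He should take aliquots before and after enrichment and stain for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR.
2. He should view live singlets on a CD66b versus CD14 plot, without trimming monocytes out by scatter. CD15 is only supporting evidence, as it can discriminate poorly in these patients.
3. He should place positive thresholds using fluorescence-minus-one controls, split low from high where the populations separate, and tabulate both shares for each patient.
4. For conclusions about granulocytes, he should sort CD66b-high CD14⁻ cells, or remove CD14⁺ cells before enrichment and verify the outcome.
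5. If he keeps the mixture, he should call it CD66b⁺ cells enriched from PBMCs and give the granulocytic and monocytic percentages. Earlier preparations should be described as possibly containing both.

The unqualified name MDSC must wait for demonstrated T-cell suppression. Even then, a suppressive mixture would not reveal which subset was responsible.

Sequencing needs similar care because monocytes usually yield more RNA than mature neutrophils. Their RNA share is fr/(fr + 1 − f), where f is their cell fraction and r is their relative yield per cell. He should see whether VCAN and CSF1R rise with f, and whether group differences persist with f as a covariate.

Support for this concern is narrow, and neither its frequency nor its mechanism is settled. His own plots will show how much it affects his kit and patients, and imaging the double-positive events can help rule out monocytes stuck to neutrophils.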